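An agent that cannot reach its target makes the target seem scarce or unresponsive. Coarse cellulose can yield too little glucose after the customary hour in sulfuric acid, probably because acid enters the dense grains slowly. Milling and longer swelling recover sugar that was there all along.

Likewise, lipid transfer between cells can go undetected across a fine-pored insert, yet appear when the donors' medium is added directly. The membrane possibly holds back large carriers. Both assays can report poor access as a low value.

**Exercise.**

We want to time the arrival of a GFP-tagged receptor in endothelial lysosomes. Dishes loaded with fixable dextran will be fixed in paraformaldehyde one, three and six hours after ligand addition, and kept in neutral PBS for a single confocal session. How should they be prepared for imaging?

**Solution.** Here too, something applied outside must pass a barrier or the reading falls short. Buffer corresponds to the acid or lipid carrier, and the lysosomal membrane to the packing or insert. GFP needs neutralizing to shine, so arrival could look late or be missed. Unlike the insert, this barrier cannot be left out, so it must be opened.

Fixed cells stored at neutral pH can still conceal lysosomal GFP, possibly through retained acidity. Give every time point 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, keeping untreated duplicates. Compare background-subtracted GFP in dextran-positive compartments at identical settings before attributing any dark time point to recycling or digestion.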